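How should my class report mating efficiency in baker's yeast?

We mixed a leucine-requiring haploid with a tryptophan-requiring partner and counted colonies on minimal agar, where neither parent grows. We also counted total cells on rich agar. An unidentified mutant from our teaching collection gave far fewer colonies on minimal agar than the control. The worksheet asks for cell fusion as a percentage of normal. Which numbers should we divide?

You need a microscope count too. Label one parent's cytoplasm fluorescently, score about 100 mating pairs for transfer, and divide the mutant's fused fraction by the control's. Multiply by 100 for your worksheet.

Selecting for two markers measures fusion times outgrowth, so nuclear fusion mutants can also score poorly. Even dikaryon-forming *Cryptococcus deneoformans*, whose nuclei often merge early, yields three- to fourfold fewer colonies when one parent lacks KAR5, despite normal cell fusion in the mutant. If your mutant transfers fluorescence normally and pairs as often, suspect a later failure.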